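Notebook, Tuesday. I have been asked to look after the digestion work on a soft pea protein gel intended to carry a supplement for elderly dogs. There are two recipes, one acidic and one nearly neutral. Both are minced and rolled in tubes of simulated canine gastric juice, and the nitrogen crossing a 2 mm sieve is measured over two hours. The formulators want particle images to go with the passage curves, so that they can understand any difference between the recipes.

The natural first move is to swirl a spoonful in plenty of water and photograph nicely separated bits. But that would destroy any clumps, and a sieve holds back a clump however small its parts are. Whey is my warning: its sticky pH 3 mince can hang together during gentle mixing and be retained, while pH 5 mince of matching size passes entirely. Pictures taken before digestion would also miss whatever gathers in the tube.

So I will reserve a tube for the camera at every sampling, slide its contents into a shallow tray and take the picture straight away, in the original juice. Tipping the tray will show me which bits are attached. I will measure each attached group whole, without watershed, as d = 2√(area/π), and compare the area share above 2 mm with retention in a parallel tube.

Then I can add water, separate everything and reshoot. If the area-weighted median diameter falls by more than replicates vary, I will suspect clumping, using a crumbly gel to judge coincidental contact.

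I do not know whether pea behaves like whey, and the procedure is unproven, so a pilot comes first.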